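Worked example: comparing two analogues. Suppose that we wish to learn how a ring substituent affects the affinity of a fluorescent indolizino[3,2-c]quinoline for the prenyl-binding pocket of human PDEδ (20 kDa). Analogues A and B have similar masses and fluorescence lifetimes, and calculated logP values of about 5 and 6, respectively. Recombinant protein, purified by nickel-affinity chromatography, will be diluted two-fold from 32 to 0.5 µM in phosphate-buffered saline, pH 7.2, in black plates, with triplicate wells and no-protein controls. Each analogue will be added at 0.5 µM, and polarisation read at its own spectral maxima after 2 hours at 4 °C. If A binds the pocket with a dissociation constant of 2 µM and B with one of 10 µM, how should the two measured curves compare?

A's curve should lie about five-fold to the left of B's, reaching half-saturation near 2.25 µM total protein, against 10.25 µM for B. Each midpoint is the dissociation constant plus the 0.25 µM of protein occupied by ligand.

At 2, 8 and 32 µM protein, A will be roughly 47%, 79% and 94% bound, and B roughly 16%, 43% and 76%. Similar masses and lifetimes should give similar free and bound polarisations, so A will approach its plateau while B is still climbing.

Could such lipophilic compounds also raise polarisation by sticking outside the pocket? To erase the difference, B would need surface binding equivalent to a dissociation constant of about 2.5 µM, which is unlikely on a small, soluble protein with one major hydrophobic cavity. A weak site of, say, 100 µM would only move B's apparent constant from 10 to about 9 µM. Fits allowing for ligand binding to deplete free protein should therefore show that A binds about five times more tightly.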